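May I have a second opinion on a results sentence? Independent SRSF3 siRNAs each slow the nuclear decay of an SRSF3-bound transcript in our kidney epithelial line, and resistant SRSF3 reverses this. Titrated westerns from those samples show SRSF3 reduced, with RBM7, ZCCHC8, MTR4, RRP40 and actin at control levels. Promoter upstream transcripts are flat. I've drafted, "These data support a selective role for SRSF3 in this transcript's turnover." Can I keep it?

Keep the sentence and present the half-lives as planned. Such wording becomes risky when SRSF3 knockdown also lowers the exosome adaptor NEXT, as happens in HeLa cells, because even bound RNAs can then be stabilized by a shortage of decay factors. Your samples retain all three NEXT subunits, RBM7, ZCCHC8 and MTR4, and the flat promoter upstream transcripts indicate that the pathway still works. You have no reason to pursue that explanation further. Plot the control, knockdown and rescue decay curves with their replicate variation, and place the westerns beside them.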